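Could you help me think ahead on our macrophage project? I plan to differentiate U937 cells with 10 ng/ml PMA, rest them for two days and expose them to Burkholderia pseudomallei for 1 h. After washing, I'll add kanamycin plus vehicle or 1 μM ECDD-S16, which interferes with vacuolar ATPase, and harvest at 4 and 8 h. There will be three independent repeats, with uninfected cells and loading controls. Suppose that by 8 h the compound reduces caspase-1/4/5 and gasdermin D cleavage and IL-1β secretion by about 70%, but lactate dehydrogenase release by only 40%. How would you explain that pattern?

The likeliest explanation is that ECDD-S16 partly suppresses pyroptosis while some lysis continues. Caspase cleavage, gasdermin D cleavage and IL-1β track that pathway closely, whereas LDH escapes from any ruptured cell, including through background death and other bacterial damage. For illustration, if roughly 60% of LDH release were pyroptotic, blocking 70% of that would lower the total by about 40%. The remaining gasdermin pores can also still lyse cells.

Could the compound itself be killing the macrophages? To lower IL-1β by 70% through cell loss, it would have to destroy much of the culture within eight hours. That should raise LDH, yet LDH falls, so protection remains the sensible reading.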